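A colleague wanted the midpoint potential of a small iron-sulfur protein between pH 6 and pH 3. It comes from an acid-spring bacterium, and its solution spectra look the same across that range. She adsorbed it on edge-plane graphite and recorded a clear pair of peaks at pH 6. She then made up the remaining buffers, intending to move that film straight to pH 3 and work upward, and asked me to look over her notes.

My main objection is the order. Starting at pH 3 could spoil every later measurement, because a protein that tolerates acid in solution can be permanently inactivated by it on an electrode. The surface probably distorts the bound molecules. Evidence for that mechanism is limited, and some proteins are unaffected, so she needs to test hers on this graphite.

She should finish the essential scans at pH 6, then descend in half units with a new film for each target. Every film goes back to pH 6 afterward. Its recovery is the final baseline-subtracted peak area divided by the initial area. Another film, taken through identical swaps entirely at pH 6, shows what handling alone costs.

The usable range ends where recovery drops clearly below that control. She should discard any unrecovered film and take no midpoint from a collapsed wave.

If the peaks vanish, she can repeat under a dialysis membrane to prevent escape, and with added salt to screen charges. Continued loss, given her intact solution spectra, would point to the surface.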